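A hasty reader would call someone adventurous for often choosing the poorer of two options in a learning task. Once the rewards have been swapped, however, the poorer option is usually the former favourite. A creature of habit earns a high exploration score simply by carrying on.

Dopamine transporter scans invite a similar error. Stretching a small head to fit a template leaves its striatum, the structure being measured, oversized. A fixed number of brightest voxels then covers only the intense core, and binding reads high. Both scores respond to a personal trait that they were never intended to measure.

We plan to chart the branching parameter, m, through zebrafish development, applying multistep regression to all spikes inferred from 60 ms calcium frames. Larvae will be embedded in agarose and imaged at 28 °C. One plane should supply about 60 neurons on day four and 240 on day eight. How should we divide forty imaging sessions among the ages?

Age brings with it a change in the recording, just as the people above bring their habits and head sizes. Neuron count can raise estimated m as those traits raise their scores. The youngest larvae will tend to read too low, suggesting a maturation towards criticality that extra replicates would only make more convincing.

The reason is that multistep regression underestimates m when a fixed subset of cells is summed into slow frames, severely below roughly 100 neurons in simulations. The scans can be corrected with a geometric formula, but this bias also depends on the true m, so it calls for measurement and matching.

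Spend the first sessions finding a field that yields more young neurons. Plot each larva's m against the size of random subsets, and choose, blind to age, one count on the plateau, provisionally 125 or more. Then allocate the remaining sessions to obtain similar numbers of qualifying larvae at each age, averaging repeated draws at that count for every larva.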